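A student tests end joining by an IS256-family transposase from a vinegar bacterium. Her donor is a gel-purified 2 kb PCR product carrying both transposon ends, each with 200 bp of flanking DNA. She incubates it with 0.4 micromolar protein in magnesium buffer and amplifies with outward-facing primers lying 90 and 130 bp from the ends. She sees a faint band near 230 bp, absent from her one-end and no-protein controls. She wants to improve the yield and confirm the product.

**1. What is the usual approach, and when does it fail?**

The usual approach is to use the donor as prepared and tune the reaction conditions. It can fail when that donor is supercoiled plasmid, because some copy-out/paste-in activity may be detectable only on linear donor, even if integration favors supercoiled targets. Evidence for this is limited, but with a plasmid one would cut the backbone before adding enzyme and compare both forms.

**2. Does that concern apply to her reaction?**

It does not. Her donor is a PCR product, so it is already linear and holds no supercoils, and both ends have their flanks. She needs no digest or topology comparison. She should go ahead with a time course and then vary the metal conditions, keeping her controls.

**3. How should she confirm the product?**

The predicted length is 90 + 130 bp plus a short spacer, or about 226–228 bp, which fits her band. She should clone it, screen a few dozen colonies and look for both ends separated by a spacer matching one donor flank.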